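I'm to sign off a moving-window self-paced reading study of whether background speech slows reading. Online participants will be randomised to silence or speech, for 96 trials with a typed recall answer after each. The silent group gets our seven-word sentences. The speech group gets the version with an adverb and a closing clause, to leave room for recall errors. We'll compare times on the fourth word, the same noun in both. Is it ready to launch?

The usual worry would be word frequency, but both groups read the same noun, so that's settled.

What I'm less sure of is that we measure an unchanged part inside a whole that changes. When people control their own pace, they can set it for the task as a whole, and then identical parts needn't take identical times. Even material that comes afterwards could matter. Here the dashes show how much is coming, and readers may allow less time per word when there are more words, though that explanation is untested.

Our speech group is also our long-sentence group. I'd have guessed that more to remember would make them more careful, but in this kind of task the shared words get faster, by about a quarter, even with recall tested on every trial. That figure rests on incidental evidence, and I can't assume it holds exactly under noise. Still, anything near it could bury a real cost of speech, or have us reporting that chatter helps people read.

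So it isn't ready. Total sentence length can confound every region, and moving the analysis to an earlier word won't rescue us. I'll give both groups the extended sentences, which keeps the room for recall errors and leaves sound as the only difference. Both will get 96 trials, the same mix of recall probes, and the same fillers if we add any. The silent baseline has to be collected on those long sentences, so I'll replace its list before recruitment opens.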